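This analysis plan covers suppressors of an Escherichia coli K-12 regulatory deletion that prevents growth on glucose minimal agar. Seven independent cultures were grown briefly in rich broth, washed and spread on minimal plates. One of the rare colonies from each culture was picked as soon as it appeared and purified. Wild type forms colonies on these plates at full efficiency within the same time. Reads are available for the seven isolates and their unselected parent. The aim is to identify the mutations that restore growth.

A hasty comparison with the public reference genome would credit variants that all seven isolates merely inherited. We will therefore compare each with its sequenced parent.

Recurrence among new mutations can also mislead when an assay rewards improvement in normal cells. This happens at an expanding soft-agar edge, where faster variants of even wild type take the lead over several days. Such experiments need wild-type isolates taken through the same selection. Here, however, the test was simply whether a plated cell could found a colony, and essentially every wild-type cell already can. Wild-type colonies would be nearly unselected copies of their parent, so we will not spend genomes on them. The usual ranking by recurrence is appropriate.

1. We will check coverage and call substitutions, small insertions and deletions, large deletions, amplifications and mobile-element insertions in all eight genomes.

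2. We will remove every variant present in the parent, inspecting the reads wherever parental coverage is poor.

3. We will count the independent isolates carrying a new change in each gene. Different alleles of one gene will carry particular weight, since identical alleles could descend from a rare cell in the starting stock.

4. We will take the most frequently hit gene as the leading candidate. We will group other changes by operon and pathway, since isolates lacking that hit may have reached the same result through a related gene.

5. We will rebuild a leading allele in the unselected deletion strain and restore the parental allele in one suppressed isolate. For each, we will divide colony counts on minimal agar by counts on rich agar, correcting for dilution, with wild type and the deletion strain plated alongside.

We will call a mutation a suppressor if introducing it restores colony formation and removing it abolishes the rescue. Untested changes will be reported as candidates.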